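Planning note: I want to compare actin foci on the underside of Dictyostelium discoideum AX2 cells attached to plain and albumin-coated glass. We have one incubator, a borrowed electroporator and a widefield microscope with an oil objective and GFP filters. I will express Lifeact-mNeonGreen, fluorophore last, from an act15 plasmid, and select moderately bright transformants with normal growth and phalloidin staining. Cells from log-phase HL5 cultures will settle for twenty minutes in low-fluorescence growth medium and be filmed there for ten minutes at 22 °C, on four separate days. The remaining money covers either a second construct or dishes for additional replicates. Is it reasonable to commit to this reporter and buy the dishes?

The choice depends on whether the reporter could create or conceal a difference between the surfaces. Lifeact can compete with actin-binding proteins and alter filament turnover at high expression. Here, however, moderately bright cells are selected for normal growth and phalloidin staining, and the same transformants go onto both surfaces. A subtle effect on absolute focus lifetimes remains possible, but is unlikely to overturn the comparison.

The fluorophore could in principle cluster the probe or obstruct binding. However, mNeonGreen is monomeric, sits in the usual position after Lifeact, and is bright enough through ordinary GFP filters. Poor expression would become obvious during selection, and the act15 promoter is active in growing cells.

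Next come the imaging conditions. Dictyostelium is sensitive to blue light, but a bright probe and a ten-minute recording allow modest exposure. Low-fluorescence medium reduces the background associated with HL5, and thirty minutes in a growth medium at 22 °C should not initiate appreciable development. Medium components will adsorb to the plain glass, but that is simply part of what uncoated glass means under culture conditions. Albumin may reduce adhesion and contact area, which belongs to the effect under study. Widefield imaging adds haze from the cell body, yet ventral foci are generally discernible with an oil objective focused at the coverslip.

None of these leaves a substantial risk that a second construct would remove, whereas additional dishes help to average out variation in coating and between days. It is reasonable to commit to Lifeact-mNeonGreen and buy the dishes.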